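A lingering yellow stain on laboratory beads can betray a spoiled assay. Certain molecular tweezers, built to keep proteins apart, stick to the beads used to test them. Real inhibitors then appear useless, possibly because too little remains free.

Beads also mislead researchers who load RNA into tiny membrane vesicles. RNA clings to the beads holding the vesicles, survives washing and masks real loading. In both cases, a mere handle joins in the chemistry.

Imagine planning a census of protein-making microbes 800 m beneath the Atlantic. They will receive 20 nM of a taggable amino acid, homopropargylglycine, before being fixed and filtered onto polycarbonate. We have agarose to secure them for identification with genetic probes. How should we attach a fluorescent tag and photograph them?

Again a dissolved substance could meet a large surface and linger there. Agarose stands in for the beads, and fluorescent dye for the RNA. Adding the gel first roughly doubles the background glow, possibly by retaining dye, so dim but active microbes drop out of the census.

Unlike the vesicles' beads, this support can wait. Run the tagging reaction, called clicking, on bare filters for 30 minutes. Use 5–10 µM picolyl azide dye, whose more efficient chemistry reveals about twice as many cells as standard azide. Wash, then embed and probe, checking that cells and signal survive. Move the cells onto gelatine-coated glass for photography, which cuts background about threefold.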